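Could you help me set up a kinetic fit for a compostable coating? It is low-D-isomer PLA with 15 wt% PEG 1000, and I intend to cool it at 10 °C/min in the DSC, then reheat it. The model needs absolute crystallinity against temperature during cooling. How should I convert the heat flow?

With that PEG content and rate, cooling produces α, although the sub-100 °C peak and pre-melting exotherm suggest α′. Using the α′ enthalpy would inflate your curve by roughly 30% in relative terms. Assign reheating separately.

X-ray a cooled, unreheated specimen at room temperature, comparing its (110)/(200) and (203) positions with neat PLA crystallized at 140 °C (α) and 85 °C (α′). Once α is confirmed, integrate from the melt to each T (°C) using the extrapolated melt baseline. Divide the heat per gram of PLA by 45.7 + 0.74T − 0.0011T² J/g, and fit that curve.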